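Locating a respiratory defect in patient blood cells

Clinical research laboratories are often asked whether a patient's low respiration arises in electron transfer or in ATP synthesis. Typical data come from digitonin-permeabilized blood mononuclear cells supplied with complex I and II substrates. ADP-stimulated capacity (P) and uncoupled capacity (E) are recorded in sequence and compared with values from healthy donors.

Detergent errors can imitate either defect. Insufficient digitonin lowers P, while excess lowers E and then both. Titrating to maximal respiration with succinate and ADP is no safeguard, since the biphasic response peaks at an overdose. Before interpreting patients, perform complete runs on healthy cells at single doses from 2 to 6 µg/million cells, and adopt the dose giving nearly equal, high E and P. Retest unusual patient samples at neighboring doses, but do not force their ratio to 1, because disease can truly limit phosphorylation.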